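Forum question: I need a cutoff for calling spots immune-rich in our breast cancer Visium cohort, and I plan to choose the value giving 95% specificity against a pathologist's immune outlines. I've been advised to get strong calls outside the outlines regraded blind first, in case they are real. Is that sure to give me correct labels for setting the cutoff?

Best answer: No. Blinded regrading recovers real infiltrates among apparent false positives, but it leaves most spots unread, so you won't get a complete corrected annotation. You still need it. Outlines on breast cancer sections can skip whole infiltrates, and correct calls there count against specificity, pushing your cutoff too high.

On each slide, take unmarked spots whose predicted immune proportion exceeds the upper quartile plus 1.5 times the interquartile range. Mix in equally many random other spots from that slide, plus outlined immune spots. Give a second pathologist a 100 × 100 micron H&E crop of each, hiding group, prediction and original annotation, and ask for infiltration grades of 1 (low), 2 (middle) or 3 (high). Use a one-sided Wilcoxon rank-sum test to ask whether your candidates outgrade the random spots. The outlined spots show what accepted infiltrates score.

Then keep the outlines as positives, drop the regions confirmed as infiltrated from your negative set, and choose the 95% cutoff on the negatives that remain.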